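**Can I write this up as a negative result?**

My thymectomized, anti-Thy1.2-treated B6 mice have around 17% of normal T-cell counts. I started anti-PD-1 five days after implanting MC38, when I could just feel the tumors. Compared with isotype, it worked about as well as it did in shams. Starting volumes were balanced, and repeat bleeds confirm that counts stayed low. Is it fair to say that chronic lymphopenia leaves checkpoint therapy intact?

**Best answer:** That claim would mistake success against an easy tumor for an unimpaired response. Your mice still have functional T cells, apparently enough for newly palpable MC38.

Repeat the four arms as a pilot with several starting volumes, making sure to cover 100–200 mm³. Some labs get good monotherapy responses there and others get none, for unknown reasons. If your shams respond and your depleted mice don't, you need nothing more elaborate.

If even shams stop responding, try chemoradiotherapy first. Randomize when thigh tumors reach 100–150 mm³, and that day give everyone a shielded, local 12 Gy dose and cisplatin (4 mg/kg, i.p.). Inject anti-PD-1 or isotype (10 mg/kg, i.p.) two, five and eight days afterward. This probably frees antigen and turns expansion in the draining nodes into the bottleneck, so shams benefit and severely depleted mice miss out.

The evidence is slim, so confirm in a small run that blockade adds something in your shams. Compare hosts through the host × treatment × time term of a log-volume mixed model, and publish your early-treatment result alongside it.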